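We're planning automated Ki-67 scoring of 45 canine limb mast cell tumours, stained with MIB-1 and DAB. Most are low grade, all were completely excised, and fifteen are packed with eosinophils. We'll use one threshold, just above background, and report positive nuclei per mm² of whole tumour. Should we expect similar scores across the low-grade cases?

Probably not. Your threshold assumes that only the intended cells carry the label, and when that fails, their neighbours' contribution is silently assigned to them. Mouse geneticists meet this with γGT-Cre, a kidney gene-deletion tool that can also act in the spine. Deformities that possibly start there get put down to the kidney.

Your overlooked contributors are the eosinophils. Expect those fifteen tumours to tend high, so that some quiet ones look worrying.

Granulocytes often turn pale brown nonspecifically, enough to pass a threshold near background. Using area avoids counting them in the denominator but leaves them in the numerator. Replace your single threshold with intensity classes. With 0 darkest and 255 lightest, start at strong below 70, moderate 70–120 and weak 120–170, then adjust so that granulocytes miss the strong class. Report strong nuclei per mm², which appears less biased but isn't proven tumour-specific. Check the overlays against manual counts, and flag the heavily inflamed cases as unreliable.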